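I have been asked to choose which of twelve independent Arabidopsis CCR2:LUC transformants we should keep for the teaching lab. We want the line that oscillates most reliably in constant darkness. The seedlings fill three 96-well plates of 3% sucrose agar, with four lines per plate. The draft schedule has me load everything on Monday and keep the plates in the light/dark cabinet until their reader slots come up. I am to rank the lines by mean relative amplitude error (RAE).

That schedule would favor whichever lines go first. Extra light/dark cycles in the wells can increase damping in subsequent darkness and delay phase by about an hour each. After three, I could lose roughly a quarter of the fits and discard a perfectly good line.

I will work backward from each reader slot, sowing so that the seedlings are about six days old. They will finish entrainment on their growth plates, enter the wells late in the light period, and start recording that dusk. Every plate will carry all twelve lines.

The ranking also needs fixing, because a line's weakest seedlings return no RAE and vanish from its average. I will fit one common window of at least three cycles by FFT nonlinear least squares, then calculate (sum of fitted RAEs + number of failures) / total seedlings. Lower is better, and the failure percentage goes beside it.

The evidence for this waiting effect comes from one laboratory. Before allowing any queue, I would check it here with age-matched seedlings held for zero to three cycles.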